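Must two cells touch to exchange fat? Separate them with a fine-pored membrane, and transfer may vanish. Yet unfiltered fluid from the donor cells can still deliver it, possibly on carriers too large for the pores. Whenever something has to cross an obstacle to be counted, poor passage can pass for biology or chemistry.

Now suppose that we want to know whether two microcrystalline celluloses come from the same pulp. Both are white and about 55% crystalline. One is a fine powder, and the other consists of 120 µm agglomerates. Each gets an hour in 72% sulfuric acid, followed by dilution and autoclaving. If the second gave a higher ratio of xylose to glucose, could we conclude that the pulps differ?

Notice that our samples may offer unequal passage. This time the traveller is acid, and the obstacle is probably densely packed cellulose. Some agglomerated grades are incompletely hydrolysed after an hour, despite unremarkable crystallinity. Glucose falls short, the ratio rises, and we could invent a second pulp.

We cannot bypass this obstacle as we could the membrane, so we break it up and wait. Ball-mill and dry both powders, then compare one-hour and four-hour swells at room temperature. If glucose climbs while xylose and mannose stay level, the hour was insufficient. Use the four-hour ratios, but check recovery against weighed mass first. Even then, 6–7% can be missing, so a small remaining difference would not establish different origins.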